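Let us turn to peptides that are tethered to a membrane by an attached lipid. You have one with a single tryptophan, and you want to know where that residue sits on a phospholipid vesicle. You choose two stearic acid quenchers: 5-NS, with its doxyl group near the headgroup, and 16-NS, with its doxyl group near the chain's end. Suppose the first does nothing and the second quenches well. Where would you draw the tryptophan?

A lipid-anchored peptide's tryptophan can give exactly that response while remaining at least partly exposed to water. It happens in POPC with self-assembling, PEG-linked VIKI peptides, and it requires their cholesterol or tocopherol tag. For other constructs, let the pattern decide neither for burial nor against it.

Why might it happen? Perhaps the 16-doxyl group bends up to the surface, although that would not explain the silent 5-NS. Or perhaps 16-NS gets into peptide aggregates. Either way, you cannot read off a depth.

So ask what reaches the residue from the water. Titrate acrylamide, a poor penetrator of bilayers, with and without vesicles, and include untagged peptide. Plot unquenched over quenched intensity against concentration, and the slope is Ksv. Then compare emission centers of mass, remembering that nonpolar surroundings usually shift them blue. A slope that mostly survives adding vesicles, together with a red shift, means at least partial exposure across the bound and free population.

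Finally, show binding separately, through a fall in the 455/525 nm excitation ratio of di-8-ANEPPS-labeled vesicles. Label your drawing with the measured exposure and binding, and leave the depth scale off.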